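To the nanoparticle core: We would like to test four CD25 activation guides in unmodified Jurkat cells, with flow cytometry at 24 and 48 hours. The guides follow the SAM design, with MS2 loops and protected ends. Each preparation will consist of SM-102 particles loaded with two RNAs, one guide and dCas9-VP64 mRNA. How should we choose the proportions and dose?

Thanks for the details. With multipart systems, we look for any component that could overwhelm its partners, since the leftover copies may act indiscriminately. In SAM deliveries that component is MS2-p65-HSF1, the activator that docks on the loops. Too much of its mRNA can induce a promoter regardless of targeting, so that a failed guide passes.

For that to happen, the protein has to be in the cell. Neither of your RNAs encodes it, and unmodified Jurkat cells don't make it. The loops will simply be empty, although VP64 alone may give only modest activation.

We'll therefore follow the ordinary routine and co-encapsulate the mRNA and guide at equal masses. Try a few dilutions of the complete preparation alongside your usual non-targeting control, and compare the four guides at a dose that the cells tolerate well.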